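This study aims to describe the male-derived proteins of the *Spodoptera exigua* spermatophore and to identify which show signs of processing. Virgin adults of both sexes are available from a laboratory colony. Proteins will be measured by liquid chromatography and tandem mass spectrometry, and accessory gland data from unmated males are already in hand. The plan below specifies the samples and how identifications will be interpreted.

**Primary samples.** Virgin pairs will be separated gently after five minutes of copulation in the dark period. Males go on to complete the spermatophore externally and will be held in clean containers until they do. Pilot pairs will set the waiting time. Damaged or unfinished specimens will be excluded, and the rest promptly snap-frozen and extracted with protease inhibitors.

**Rationale.** Spermatophores recovered from females may retain female proteins despite rinsing. Filtering against a female list would wrongly remove proteins common to both sexes.

**Assignment.** Proteins identified in external spermatophores will form the candidate male set. Each will be checked against naturally formed spermatophores and virgin male and female tracts. Candidates found in female but not male tracts will be flagged as possible carryover. Shared proteins will be retained.

**Processing.** Searches will permit semi-tryptic peptides, with virgin accessory glands representing the state before transfer. Cleavage is expected even without the female, and new cleavage in external samples will be read as pointing to male proteases.

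**Limits.** Purity is inferred from the manner of formation, and proteome-wide agreement with natural spermatophores has not been established.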